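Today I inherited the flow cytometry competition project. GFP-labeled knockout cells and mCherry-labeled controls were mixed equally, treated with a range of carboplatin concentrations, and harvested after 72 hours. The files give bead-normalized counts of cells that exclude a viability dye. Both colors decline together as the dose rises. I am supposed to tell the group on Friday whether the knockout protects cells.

An arrested cell can exclude dye days before dying, so these counts could conceal considerable protection, however well the replicates agree. That is an inference for flow assays, and I need to check it.

I'll expose parallel mixtures for 72 and 120 hours in three independent runs, with extra low doses and room for untreated cells to keep dividing. At each harvest, I'll normalize each color to its untreated count and calculate IC50(knockout)/IC50(control). On Friday I can say only that no difference appeared by three days and that longer treatment is pending.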